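A chemist seeking a small molecule's RNA targets would naturally assume that building a capture tag into the probe merely saves a step. Yet the tagged probe can collect enough irrelevant RNA to conceal its target, probably because the tag or linker binds RNA weakly. Any handle added for convenience may have interactions of its own.

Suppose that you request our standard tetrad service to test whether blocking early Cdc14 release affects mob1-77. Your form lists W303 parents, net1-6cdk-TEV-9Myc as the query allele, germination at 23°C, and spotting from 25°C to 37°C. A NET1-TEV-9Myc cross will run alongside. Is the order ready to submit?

We would pause over the handle on your query protein, because added material can change binding while expression looks normal. Myc corresponds to the capture tag, and colony growth to the recovered RNA. You could miss suppression, or report its opposite.

Untagged net1-6cdk suppresses mob1-77 and other mitotic exit mutants, whereas the tagged allele reportedly worsens cdc15-2 and dbf2-2. That reversal is unexplained, and for mob1-77 it remains a suspicion. Your parallel cross cannot rule out an effect requiring both tag and substitutions.

The chemist can add the tag later, but a growth assay never needs it. Order an allele rebuild first. We will amplify the substituted region alone, use it to replace a counterselectable cassette at NET1, and sequence the whole gene, including the native stop codon. Submit that verified strain for the cross, first making sure that both parents lack the dominant suppressor of mob1-77 that W303 can carry, and confirm that mob1-77 single segregants remain temperature-sensitive.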